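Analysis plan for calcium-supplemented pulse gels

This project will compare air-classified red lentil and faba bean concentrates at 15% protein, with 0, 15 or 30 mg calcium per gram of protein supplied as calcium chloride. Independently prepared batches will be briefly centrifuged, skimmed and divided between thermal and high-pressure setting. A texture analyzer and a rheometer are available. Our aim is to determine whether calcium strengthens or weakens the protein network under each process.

The conventional analysis would model hardness against dose and process and treat it as network strength. However, calcium may gel the suspensions enough to retain air during centrifugation. Because bubbles coalesce with heat and contract under pressure, defects could masquerade as a calcium-by-process effect on the network. Our primary analysis will therefore combine hardness, storage modulus (G′) and visible voids.

Before setting, we will gently remix each centrifuged suspension and measure tan δ = G″/G′, where G″ is the loss modulus. Values below one will flag possible air retention.

After setting, we will establish the linear range by strain sweep and record G′ at 1 rad/s on a roughened plate. Matching cores will undergo two compressions, giving hardness and cohesiveness, the ratio of second to first force area. We will photograph whole cross-sections from every treatment, since electron microscopy samples too little area.

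Voids generally alter fracture more than G′, so three rules will govern comparisons with calcium-free gels:

- Higher G′ and hardness will support reinforcement, with calcium bridging remaining an inference.
- Lower hardness and cohesiveness with maintained G′ and larger voids will be reported as suspected defects.
- Lower G′ and hardness without visible voids will be reported as plausible network weakening.

If voids differ, additional batches will be degassed before calcium is gently added. As this control is not established, we will verify void reduction before assessing hardness recovery.

We will also record pH after calcium addition and prepare pH-matched controls, because the salt displaces protons. Liquid expelled during setting, expected mainly under pressure, will be weighed immediately. For a lost mass fraction s and initial protein concentration c, we will report c/(1 − s) as the upper limit on final concentration, which may explain some firming.

Photographs cannot exclude coarse aggregation as a cause of softness, and our conclusions will not extend to isolates.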